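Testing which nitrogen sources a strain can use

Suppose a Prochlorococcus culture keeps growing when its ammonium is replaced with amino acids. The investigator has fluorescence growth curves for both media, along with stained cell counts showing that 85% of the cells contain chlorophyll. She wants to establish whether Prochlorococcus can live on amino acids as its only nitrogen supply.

First obtain a bacteria-free clone by drying drops of about one cell each onto a membrane laid over live helper bacteria. The unpigmented cells may be releasing ammonium from the amino acids, so the existing curves cannot answer the question.

Ordinary purification often fails. Liquid dilution deprives single cells of bacterial support, and pour-plate colonies stay contaminated, probably because bacteria swim through the gel. A membrane passes chemicals while keeping cells apart.

1. Count both populations by SYBR Green and pigment fluorescence. Heterotrophs must be below 50%, and preferably 10%. Repeated exponential-phase transfers lower their share.
2. Raise a helper, such as Henriciella, to mid-exponential phase in marine broth.
3. Boil 0.3% low-melting-point agarose in sterile seawater. Add Pro99 nutrients, 1 mM fresh sodium sulfite and 6 mM sodium bicarbonate at 45°C, then 100,000 helpers/mL at 35°C. Pour 15–20 mL per dish and cool for at least ten minutes.
4. Prepare suspensions of 500, 250 and 125 cyanobacteria/mL. Overlay each dish with a 47 mm, 0.2 µm polyethersulfone filter and immediately apply twelve 10 µL drops.
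5. Dry them fully under laminar flow for 30–60 minutes. Remaining liquid lets contaminants spread and multiply.
6. Incubate sealed and upright under normal growth conditions, without heat from below. Separate undiluted spots and pour plates serve as controls. Allow two weeks for dense spots and four to six for colonies.
7. Compare colonies per spot with the inputs of 5, 2.5 and 1.25 cells. Agreement supports clonality, while a large shortfall leaves it unresolved.
8. Pick many colonies from the most dilute spots into 200 µL of medium. Add 20 µL to 180 µL of marine broth and discard clones that cloud it within three days. Examine the others for stained cells without chlorophyll, both now and after scale-up.

Some strains resist purification, and growth confined to the controls calls for another helper. Once clones pass, repeat the nitrogen experiment with ammonium and nitrogen-free controls.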